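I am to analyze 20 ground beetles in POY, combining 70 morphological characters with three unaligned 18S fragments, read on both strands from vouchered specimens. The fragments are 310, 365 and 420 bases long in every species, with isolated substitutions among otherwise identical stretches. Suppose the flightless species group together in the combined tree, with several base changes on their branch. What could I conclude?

Base-calling errors are the obvious concern with so few differences, but reading both strands addresses that.

I also have to ask whether the joint fit could manufacture its own corroboration. In length-variable rRNA, gaps have many nearly equivalent placements, and the search can pick those that suit morphology. That is the reason for fixing sites by structure and optimizing only ambiguous regions, with different helices separated.

But that requires competing alignments of similar cost. My fragments have constant lengths, and identical flanks anchor each substitution. Sliding bases would just add gap costs, so structural constraints would give me the same columns.

I will run it as planned. Changes mapping unambiguously to that branch would be real molecular support for the flightless group, which I would report with its Bremer value.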